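Dear colleague,

Anyone recording neurons might take a low rhythm-locking score to mean that stimulation did little. Yet cells driven by alternating current through the cerebellum often fire twice per cycle, half a cycle apart, and the two peaks cancel in the score.

Cell extracts can deceive more quietly. Kidney cells missing the protein Rac1 show excess contraction signalling just before division, but cells in other phases swamp it. Whether by opposition or dilution, a summary loses what its parts would show. This brings me to your proposal.

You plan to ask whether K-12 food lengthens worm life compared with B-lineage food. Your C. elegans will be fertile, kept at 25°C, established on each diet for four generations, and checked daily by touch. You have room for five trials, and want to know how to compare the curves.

The usual logrank test exposes you to both troubles. Diet here chiefly affects the first ten days or so of adulthood. Later deaths at equal rates resemble those other cells, while any late reversal acts like the second firing peak. A benefit of nearly two days could go unreported.

Please write the generalized Wilcoxon test into your proposal as primary, since it stresses early deaths. Use `survdiff` with `rho = 1` and `strata(trial)`. Give logrank too, but take limits on the effect only from the confidence interval for the Kaplan-Meier mean difference. If log mortality plots repeatedly separate early and then converge, describe your finding as reduced early mortality, without claiming slower aging.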